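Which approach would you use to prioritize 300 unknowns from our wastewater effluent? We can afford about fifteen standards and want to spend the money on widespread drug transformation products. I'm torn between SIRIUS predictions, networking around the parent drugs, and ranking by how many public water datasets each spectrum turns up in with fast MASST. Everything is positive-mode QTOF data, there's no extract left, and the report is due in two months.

I'd lead with networking around the parent drugs, because it most directly gives you drug-related candidates you can name and buy. Then use fast MASST to rank them and SIRIUS to check the shortlist. Prevalence alone would favor surfactants and plasticizers.

Run feature-based networking in GNPS2 at about cosine 0.7, five matched peaks and 0.02 Da, after removing blank features, adducts and in-source fragments. Add library analog searching and NORMAN transformation product lists, since parents may be absent or fragment differently from their products.

Batch search all 300 in MASST. The fast search scores simplified spectra and may inflate some candidates' counts more than others, so fetch the water hits' raw spectra by their universal spectrum identifiers and recompute the cosine. Keep those still above 0.7 with at least three matched ions, then count independent water datasets and inspect mirror plots. Coverage is patchy, so few hits shouldn't disqualify a strong candidate. Take the best 40 or so into SIRIUS, including widespread features with no network neighbors. If the network is sparse, run SIRIUS on everything instead.

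Order by week three, checking stock first because delivery is your likeliest delay. I'd buy ten, then five more once you've tested those.

With no extract left, run the standards on the original column, gradient and collision energies, alongside a few compounds already identified in the old runs to check retention drift. Report matches as probable unless retention is demonstrably comparable. If you can collect even one fresh effluent sample, spiking it would make the confirmation much stronger.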